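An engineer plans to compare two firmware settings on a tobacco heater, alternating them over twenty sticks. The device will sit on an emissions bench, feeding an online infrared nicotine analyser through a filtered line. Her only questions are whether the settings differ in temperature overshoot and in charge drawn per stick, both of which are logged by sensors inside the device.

**When would a stick's position in such a run matter?**

It matters when measuring nicotine online. With IQOS, nicotine accompanies the other gases at first, then reaches the infrared analyser progressively later. Other heaters might do likewise.

**Does that affect her comparison?**

It does not. Temperature and charge are recorded within the device, regardless of when nicotine arrives downstream.

**Which sticks should she analyse?**

She should analyse all twenty, comparing mean overshoot and mean charge between the two sets of ten in the usual way.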